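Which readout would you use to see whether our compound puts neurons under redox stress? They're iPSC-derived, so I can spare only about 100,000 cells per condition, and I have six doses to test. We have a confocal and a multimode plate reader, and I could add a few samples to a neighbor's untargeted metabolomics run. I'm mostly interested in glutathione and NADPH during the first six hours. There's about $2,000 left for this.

I'd use luminescent plate assays, such as Promega's GSH/GSSG-Glo and NADP/NADPH-Glo. They are sensitive enough for your cell numbers, and one kit of each should fit your budget.

- Plate about 5,000 neurons per well in coated, white 384-well plates, giving 20 wells per condition. First check linearity with spare cells, especially for GSSG, which will be your weakest signal.
- Measure at one and six hours in triplicate. Each replicate needs two glutathione wells (total and oxidized) and one well split for NADP+ and NADPH, leaving two wells for viability.
- Include vehicle, a positive control such as 25 to 50 µM menadione for an hour, and compound added to standards to catch assay interference.
- Use antioxidant-free supplement during treatment, including in controls, because standard B-27 can mask an effect.
- Lyse immediately after removing the medium, and report amounts as well as ratios, since glutathione can be depleted without GSSG rising.

If you already have lentiviral transduction working, confocal imaging of Grx1-roGFP2 (405/488 nm excitation) is better for catching brief or mitochondrial responses, as it follows the same cells throughout. It is also your fallback if GSSG is undetectable.

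I'd skip the untargeted run, because routine preparation oxidizes both GSH and NADPH. Losses may differ between treated and vehicle samples, so even the direction of an NADP change could be wrong. Put any remaining money toward repeating the informative doses in another differentiation.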